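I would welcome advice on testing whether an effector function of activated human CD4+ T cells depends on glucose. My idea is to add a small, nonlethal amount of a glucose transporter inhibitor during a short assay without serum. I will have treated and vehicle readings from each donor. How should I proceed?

A quick comparison could blame glucose for a loss caused by weakened respiration. In your setting, WZB117 lowers oxygen uptake even at 1 µM, a hundredth of the dose that completely blocks glycolysis. Because labs report different outcomes, titrate whichever inhibitor you choose in your own cells. Measure oxygen uptake and acidification against vehicle, first without glucose and then with it, seeking a nonlethal dose that largely blocks glycolysis. If the drug reduces respiration, or alters it while glucose is absent, require independent evidence, trying glucose withdrawal and add-back first.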